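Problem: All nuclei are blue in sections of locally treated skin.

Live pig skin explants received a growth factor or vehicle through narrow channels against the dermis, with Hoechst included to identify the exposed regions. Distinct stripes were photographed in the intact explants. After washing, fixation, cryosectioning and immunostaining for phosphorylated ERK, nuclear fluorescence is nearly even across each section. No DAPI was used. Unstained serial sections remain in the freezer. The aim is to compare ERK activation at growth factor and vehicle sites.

Cause: Such images can arise when dye that remained localized through fixation and sectioning spreads during the first aqueous step. The likely explanation is that residual Hoechst reaches cells that are now all dead and permeable. Thorough washing and overnight fixation do not rule this out, and even a preliminary image in buffer may be misleading.

Confirmation: Photograph a spare section dry, add buffer and photograph it again at the same settings. This check matters because the evidence is qualitative and comes from tumor slices, with neither speed nor mechanism established.

Remedy: Take the delivery map from sections that have never been wetted.

1. Select reserved sections running perpendicular to the stripes, or cut more.
2. Keep the slides enclosed with desiccant as they warm, to limit condensation. Let them air-dry in darkness.
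3. Record the dye and outline of each whole section without buffer, mountant or coverslip. This is the essential step. Before continuing, verify that the labeled dermal surface and separate bands are visible, and that the bands fit the channel spacing and explant photograph.
4. Immunostain the same sections, adding a nuclear counterstain if desired. For slides already stained, use an adjacent dry section as the map.
5. Overlay the stained and dry images using tissue borders, follicles and holes. Never use the ERK signal to guide the fit.
6. Copy the lane centers from the dry image and set strips of matching width and depth. Make sure the overlay error is far below the strip width.
7. Calculate stained area divided by tissue area for each strip, and compare growth factor with vehicle.

For future runs: Skin between channels may also be exposed. Set the spacing by giving the highest dose through a lone channel and measuring the reach of the response. If dye penetration itself is the question, freeze promptly without fixation to limit further diffusion.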